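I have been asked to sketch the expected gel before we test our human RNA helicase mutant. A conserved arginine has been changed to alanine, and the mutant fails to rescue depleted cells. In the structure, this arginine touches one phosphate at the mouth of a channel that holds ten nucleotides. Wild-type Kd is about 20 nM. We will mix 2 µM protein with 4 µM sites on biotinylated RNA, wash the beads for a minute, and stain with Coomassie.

My first impulse is to draw a faint mutant band. But failed rescue only tells me that the arginine matters in cells, where it might also contact a partner protein. On the beads, the rest of the channel still grips the RNA.

Our concentrations are also far above Kd. For total protein P and sites R, the bound fraction is [S − sqrt(S² − 4PR)]/(2P), with S = P + R + Kd. I get 99% for wild type, and 92% even if affinity falls tenfold.

Could washing separate them? Survival without rebinding is exp(−koff × t), for dissociation rate koff and wash time t. If wild type keeps 90%, a doubled rate keeps 81%. A faint band needs a far bigger change, which I would expect from misfolding or a lost buried contact, and I have no sign of either.

I will draw the band at wild-type strength or slightly below. Experience varies between labs, so I will check by titrating both proteins against trace RNA in a gel shift.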